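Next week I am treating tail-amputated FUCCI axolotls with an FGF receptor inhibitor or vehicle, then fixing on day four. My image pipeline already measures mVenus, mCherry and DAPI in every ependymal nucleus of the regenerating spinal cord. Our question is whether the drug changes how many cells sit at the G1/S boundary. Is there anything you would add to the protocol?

Add an EdU exposure that ends at fixation and outlasts G2 plus M, normally around 9 hours. These animals display both fluorophores at G1/S and again at G2/M into mitosis, so a delay before division could masquerade as G1/S accumulation. Exclude mitotic figures, then read double-positives with EdU as G2/M and those without it, which haven't yet replicated, as G1/S. Not every lab finds the same behavior, so test both arms: mitoses should be labeled (otherwise lengthen the exposure), and mVenus-only nuclei should rarely be (otherwise shorten it).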